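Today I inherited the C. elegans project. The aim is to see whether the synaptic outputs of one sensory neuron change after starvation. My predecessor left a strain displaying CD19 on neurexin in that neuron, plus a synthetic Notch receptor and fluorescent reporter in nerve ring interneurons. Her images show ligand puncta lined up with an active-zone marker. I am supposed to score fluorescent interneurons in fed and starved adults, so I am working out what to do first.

Before comparing diets, I need to know whether fluorescence means a synapse. In flies, neurexin fusions can label non-partners despite convincing puncta, probably through stray ligand on the axon. In the tightly packed nerve ring, I could mistake a change in touching for a change in wiring.

I will use the electron microscopy reconstructions to pick interneurons that touch my donor but consistently receive no synapses from it, along with several established partners. I will stain for tagged receptor in both groups, since a dark cell without receptor tells me nothing.

Next I will build synaptobrevin and syndecan versions, with CD19 after the transmembrane segment and at the amino terminus, respectively. In fed adults, I will count labeled non-partners for all three ligands and for animals with no ligand expression. Anything above that background is out. The ligand I keep must also label established partners, and any dose change means retesting.

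Those alternatives come from flies, and other labs have had mixed results, so my worm counts must decide. Starvation-specific partners will still need independent confirmation.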